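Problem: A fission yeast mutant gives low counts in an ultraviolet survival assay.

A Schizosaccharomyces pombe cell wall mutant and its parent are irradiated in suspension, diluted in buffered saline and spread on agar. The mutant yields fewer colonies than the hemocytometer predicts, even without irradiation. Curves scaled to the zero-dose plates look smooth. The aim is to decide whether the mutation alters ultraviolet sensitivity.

Test the diluent before interpreting the curves. Dilute irradiated and unirradiated cells of both strains into saline, growth medium and 1 M sorbitol. Plate after your longest handling time, and calculate recovery as each count divided by the medium count.

Saline can kill trehalose-deficient Candida, apparently by hypoosmotic shock. Whether your wall mutant is similarly fragile needs this direct check. Scaling to zero dose removes the loss only if irradiation leaves it unchanged. If saline lowers recovery, redo both curves in a diluent that preserves it, trying sorbitol first.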